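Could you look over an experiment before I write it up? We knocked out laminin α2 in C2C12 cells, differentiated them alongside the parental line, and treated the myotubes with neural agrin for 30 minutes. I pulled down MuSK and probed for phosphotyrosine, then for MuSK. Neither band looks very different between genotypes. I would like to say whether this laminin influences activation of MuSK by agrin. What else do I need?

You need to know how much MuSK the agrin could reach. Your pull-down collects internal and surface MuSK together, and losing a matrix protein can shift receptor between those pools without altering the total. Similar bands could therefore come from a smaller surface pool that is more strongly activated.

1. For both genotypes, plate vehicle and agrin dishes, plus sister dishes for surface labeling. Leave the sisters unstimulated, since activation can drive internalization.
2. Repeat your pull-down. Calculate R as phosphotyrosine divided by precipitated MuSK, subtracting any detectable vehicle value.
3. Label the intact sister cultures on ice with membrane-impermeable biotin. Quench, lyse, save some input, and capture with streptavidin.
4. Blot the captured material for MuSK, its coreceptor LRP4, and transferrin receptor. S is captured MuSK divided by transferrin receptor. Measure total MuSK, T, in the input.
5. Express R, S and T relative to the parental line within each experiment. Calculate R × T/S for each replicate, then average. If T is unchanged, this is simply R/S.
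6. Report R, S and the corrected value together.

Confirm that omitting biotin removes the signal, that cytosolic proteins stay out of the capture, and that transferrin receptor is stable across genotypes. Look closely at surface LRP4, because it binds agrin and a change could contribute to altered activation.

If you find a difference, re-express laminin α2 and see whether both surface abundance and activation reverse. Reconstituting MuSK and LRP4 in nonmuscle cells, with and without the laminin, tests whether muscle-specific factors are needed. Also score acetylcholine receptor clusters, which may follow overall phosphorylation more closely than the corrected value.

Treat that value as an index, since it assumes phosphorylation scales with the starting surface pool. Evidence for the approach is limited to one receptor system in culture, so let your own labeling establish whether laminin loss shifts anything.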